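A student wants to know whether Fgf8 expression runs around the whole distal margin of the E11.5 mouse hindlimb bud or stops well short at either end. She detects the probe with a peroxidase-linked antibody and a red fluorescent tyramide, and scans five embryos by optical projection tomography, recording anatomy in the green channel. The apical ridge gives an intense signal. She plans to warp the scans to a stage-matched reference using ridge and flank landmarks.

**1. The intense ridge signal is fluorescent. Why does that matter?**

There is no dark precipitate to hide the landmarks. Trouble comes when heavy NBT/BCIP blocks autofluorescence in a thin tissue that guides registration. Its signal then maps into the mesenchyme below and appears to overlap genes expressed there. Her ridge remains visible in the anatomical channel, so she can keep her plan.

**2. How should she produce the map?**

She should mark the ridge, the flank junction and proportional positions along the axes, and fit a thin-plate spline for each embryo. After checking the anatomical match, she applies each warp to its red channel. The median of the five volumes at every voxel gives a conservative domain that resists an odd specimen. She can then see where it ends anteriorly and posteriorly.

**3. Is that map adequate for her question?**

Yes, because extent around the margin is a large-scale feature. Deciding whether signal belongs to the ridge or to the cells immediately beneath would require sections, even with fluorescence, but her question does not depend on that distinction.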